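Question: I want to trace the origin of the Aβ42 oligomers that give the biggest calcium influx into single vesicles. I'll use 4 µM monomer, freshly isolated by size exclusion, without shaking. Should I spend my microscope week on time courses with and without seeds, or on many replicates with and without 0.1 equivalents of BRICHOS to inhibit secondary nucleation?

Best answer: Leftover aggregates in the stock are the usual fear, but fresh size exclusion deals with those.

What matters more is that your second design lets a single blocker define a pathway. Its side activities get booked to that pathway, however often you replicate. In clotting, GsMTx-4 can exaggerate the role of force-sensitive channels because it also inhibits an ATP receptor that promotes clot growth.

Here you should expect roughly three quarters of the strong signal to go, and you would wrongly call it mostly secondary.

Those oligomers are mainly primary. BRICHOS neutralises them once formed, which explains a loss exceeding its kinetic effect, while the weaker secondary population is only partly reduced. So run the time courses, counting the two populations separately. The strong one should appear ahead of fibril mass and be scarce with 2% seeds. Save a day for an unrelated secondary-nucleation inhibitor, which should leave it dominant.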